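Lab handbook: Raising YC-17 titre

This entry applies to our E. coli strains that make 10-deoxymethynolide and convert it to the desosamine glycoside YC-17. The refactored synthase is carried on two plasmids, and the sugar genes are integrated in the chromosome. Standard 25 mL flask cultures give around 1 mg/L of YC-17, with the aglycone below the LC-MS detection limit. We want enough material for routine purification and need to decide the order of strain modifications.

1. Establish reliable quantification. Calibrate YC-17 and its aglycone separately, and measure the extraction recovery of each. The amino sugar alters both ionization and solvent partitioning.

2. Find out how much output is missing. This is the deciding step. Grow the producer beside a matched strain lacking the sugar genes, and use molar concentrations to calculate R = (YC-17 + unconverted aglycone)/(control aglycone). Sugar genes can cut output by well over tenfold while conversion remains complete, so an absent aglycone peak cannot justify working only on the synthase. When R is far below one, tackle sugar metabolism first. When it is near one, move to step 6. Read 1/R only as approximate headroom.

3. Delete the competing pathways. Inactivate any of rmlC, wecDE and vioAB that the host carries, because they draw off TDP-4-keto-6-deoxy-D-glucose. Leave rmlA and rmlB intact to make it. This is likely to be the largest gain, potentially tenfold or more.

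4. Widen the assay before testing mutants. Inject the normal dilution and further 1:10 and 1:100 dilutions. Cover about 0.5 to 30 times the parent titre, or up to 100 times for combined changes, so that saturation does not hide success.

5. Try a sugar operon plasmid in the deletion host. Additional copies can help once the drains are gone. Lowering copy number to ease burden is no dependable remedy, and it can reduce titre in an undeleted host.

6. Improve the synthase. Tune an editing thioesterase and reinstate native docking domains. Each is likely to give under twofold, but these gains can compound with the earlier ones.

7. Confirm every modification. Use three biological replicates against the immediate parent, choose by absolute YC-17 titre, and update R. The expected gains rest on narrow evidence, and the reason output falls is unknown. Anticipate less if the host already lacks the competing routes or you switch to a sugar made from another precursor.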